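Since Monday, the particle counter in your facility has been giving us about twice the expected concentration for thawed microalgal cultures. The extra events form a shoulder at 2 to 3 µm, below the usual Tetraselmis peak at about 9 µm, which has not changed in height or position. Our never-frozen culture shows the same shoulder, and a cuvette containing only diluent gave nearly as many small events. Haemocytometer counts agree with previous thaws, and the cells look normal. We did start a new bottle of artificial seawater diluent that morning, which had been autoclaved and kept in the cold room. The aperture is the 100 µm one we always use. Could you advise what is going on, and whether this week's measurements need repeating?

The extra counts are coming from the diluent, since they appear in the blank, and your cultures are fine. The likeliest source is mineral precipitate, which often forms when seawater is autoclaved. Microbial growth or dirt in the bottle is less likely.

- Bring some diluent to room temperature, pass it through a 0.2 µm filter and run it beside an unfiltered blank. If filtering removes the shoulder, the bottle is confirmed as the source. Particles that dissolve in a separately acidified portion are mineral.
- Make a fresh batch and filter it instead of autoclaving. Replace any of the suspect batch in the instrument, and flush well.
- If the shoulder persists, let the diluent stand to release bubbles and try a new cuvette. If that fails, ask us to clean the aperture and check for electrical noise, as 2 µm is its lower limit.

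You probably do not need to repeat anything. Reanalyse the saved distributions from the trough above the shoulder, around 5 µm, using the same window for blanks and earlier runs. Check a few against your haemocytometer counts. Repeat only where just a total was saved or the instrument flagged high coincidence, and correct any dilutions, inocula or recovery figures based on the inflated totals.

A blank at the start of each session will catch this early.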